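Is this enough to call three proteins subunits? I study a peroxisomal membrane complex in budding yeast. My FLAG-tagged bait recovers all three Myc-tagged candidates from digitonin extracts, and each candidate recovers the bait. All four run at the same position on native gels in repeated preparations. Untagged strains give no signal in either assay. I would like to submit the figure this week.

Yes, report them as subunits, and cite the reciprocal pull-downs in the ordinary way.

Asking for recovery in both directions causes trouble when a candidate comes down with the bait but fails to return the favor. Real subunits can behave like that, so the requirement can shorten a list wrongly. Each of your candidates does recover the bait, which means the requirement has discarded nothing. Successful reverse recovery is good supporting evidence, and your native gels and controls agree with it. With nobody missing from the shared band, you also have no reason to search for gentler extraction conditions or move a tag.

Show the input and eluate for each direction, state what fraction of each you loaded, and keep the untagged lanes in the figure. Put the native blots next to them. Give the digitonin concentration too, because results can vary among labs, and check that your replicates used the same conditions. Word the conclusion as applying to these three proteins, bearing in mind that binding assays cannot entirely exclude a tightly held client.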